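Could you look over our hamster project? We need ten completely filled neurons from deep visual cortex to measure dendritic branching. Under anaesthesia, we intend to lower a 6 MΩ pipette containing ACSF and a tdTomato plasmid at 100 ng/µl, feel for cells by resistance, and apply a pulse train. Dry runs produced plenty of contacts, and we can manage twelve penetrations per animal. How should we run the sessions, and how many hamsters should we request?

Above all, replace the ACSF. Your contacts show only that detection works, and extracellular solutions can leave every detected cell unlabelled.

1. Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Add your plasmid and a fluorescent dye to show blockages, then filter.
2. Descend at 150 mbar, and search at 15 mbar, moving 2 µm per second.
3. When successive steps bring resistance up 8–10%, stop and release pressure.
4. Record for a minute or two. Challenge silent cells with 2–5 ms pulses of 10–200 nA, skipping any that never spike.
5. Deliver about −12 V at 50 Hz for one second, using 0.5–2 ms pulses.
6. Keep sites at least 200 µm apart, and perfuse 4–7 days later.

Assuming roughly one labelled cell per six penetrations, with 70% usable, you need 10 ÷ (2 × 0.7), rounded up to eight hamsters. Request two or three more to run first, because these expectations come from sparse mouse data and may not transfer.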